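A microbiologist would naturally assume that a Staphylococcus aureus CC398 isolate lacking the three standard livestock DNA variants belongs to a human lineage. Those variants, however, mark the livestock lineage common in Europe and North America. A separate animal-adapted lineage in China types as human, so livestock association is undercounted.

Biochemists meet similar trouble with R-loops, in which RNA displaces one DNA strand. These are often counted as whatever the enzyme RNase H removes from a gel. Some resist digestion, probably because the displaced strand folds very stably, and go uncounted. Both tests take one version of a target to represent them all.

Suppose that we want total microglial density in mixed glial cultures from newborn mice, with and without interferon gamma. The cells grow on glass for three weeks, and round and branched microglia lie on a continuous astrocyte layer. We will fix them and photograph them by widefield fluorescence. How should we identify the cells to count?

This total also spans several versions of one target, and any version that a detector overlooks will be scored as absent. Here the branched cells risk the fate of the Chinese lineage and the resistant R-loops. A stain favouring round cells would undercount, and make rounding resemble multiplication.

The familiar microglial stain isolectin IB4 can do this in mixed rat cortical cultures, where branched cells fade into the background. In mouse cultures that is a suspicion to test. Base the total on anti-Iba1, starting at 1:800 overnight at 4°C, and count each nucleus within a positive cell body. Double-stain untreated coverslips, score IB4 alone, then reveal Iba1. Unless the two agree for both shapes, reserve IB4 for the round subset.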